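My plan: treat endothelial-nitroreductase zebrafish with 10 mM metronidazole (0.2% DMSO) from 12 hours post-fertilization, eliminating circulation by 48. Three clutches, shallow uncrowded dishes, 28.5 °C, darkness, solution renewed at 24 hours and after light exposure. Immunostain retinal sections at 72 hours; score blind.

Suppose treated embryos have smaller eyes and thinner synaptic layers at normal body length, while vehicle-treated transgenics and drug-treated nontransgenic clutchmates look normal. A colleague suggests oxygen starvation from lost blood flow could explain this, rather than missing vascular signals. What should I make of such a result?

For oxygen starvation to explain this, the retina would have to depend on blood for its oxygen before 72 hours. At that age a zebrafish is only a few tenths of a millimetre thick, the eyes sit at its surface, and diffusion from the water meets its needs. Embryos without a heartbeat or red cells keep developing for days, and oxygen transport by blood becomes necessary well after this endpoint. Shallow, uncrowded dishes at 28.5 °C keep that diffusive supply adequate. A substantial oxygen shortage would also be expected to slow overall growth, yet body length is normal.

The controls cover the other simple explanations. Normal drug-treated nontransgenics argue against toxicity from metronidazole itself, and normal vehicle-treated transgenics clear the transgene and DMSO. Three clutches and blind scoring guard against a clutch peculiarity or observer bias.

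Ablation removes both the endothelial cells and whatever the circulation delivers, so the experiment leaves open whether the relevant influence is local or blood-borne. Either would be a vascular contribution.

Oxygen starvation is an unlikely explanation at this stage and under these conditions. I would read the result as good evidence that the vasculature is needed for normal eye growth and synaptic layer development through a role other than oxygen delivery, consistent with missing vascular signals.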